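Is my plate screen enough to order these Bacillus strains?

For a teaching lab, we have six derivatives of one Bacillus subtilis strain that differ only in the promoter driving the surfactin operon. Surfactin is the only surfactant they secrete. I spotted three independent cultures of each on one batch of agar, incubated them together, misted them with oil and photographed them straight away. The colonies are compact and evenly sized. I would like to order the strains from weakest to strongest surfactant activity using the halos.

Yes, you can rank them from the photographs you already have.

Halos can mislead when the strains being compared make different surfactants. A soluble molecule may travel far over the agar while a poorly soluble one stays by the colony, so the widest halo need not belong to the most active colony. That is when you would add a drop-spreading test on colony extracts.

Your strains all secrete surfactin and differ only in a promoter. The product's solubility is common to all six, so it gives no strain a head start, and you do not need a second assay for this question.

Measure each halo from the colony edge to its outer boundary. Average the three cultures for each strain, show the individual values, and sort by the mean. Where two strains differ by no more than the replicate error, call it a tie.

Label the axis "halo width" and present it as a relative indication of activity. Remind your students that it gives neither a surfactin concentration nor a fold change in promoter strength.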